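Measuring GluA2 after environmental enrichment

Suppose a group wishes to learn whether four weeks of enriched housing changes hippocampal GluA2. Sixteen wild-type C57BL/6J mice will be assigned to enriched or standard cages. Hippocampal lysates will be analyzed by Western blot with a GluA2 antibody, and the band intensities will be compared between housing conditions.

A conventional immunoblot answers this question. GluA2 blots need special handling when a knock-in's small N-terminal tag weakens the signal and mimics depletion; in that case, the tag is cleaved with TEV before abundance is judged. Here every animal is wild type. Both groups make the same untagged receptor, and there is nothing to cleave.

Denature the lysates as usual, run both groups together within the linear range, and normalize each band to loading. Report the enriched-to-standard ratio, with its confidence interval, as the change in GluA2.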